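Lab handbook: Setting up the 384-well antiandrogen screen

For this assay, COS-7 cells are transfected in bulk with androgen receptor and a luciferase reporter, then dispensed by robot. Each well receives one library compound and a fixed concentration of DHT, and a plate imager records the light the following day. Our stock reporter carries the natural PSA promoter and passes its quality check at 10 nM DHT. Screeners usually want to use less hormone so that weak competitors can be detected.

1. Choose the promoter and dose together. PSA can be bright at 10 nM yet nearly dark at 1 nM, despite tight DHT binding. A dose chosen from affinity may leave nothing to inhibit.

2. Titrate PSA beside a tandem-element TATA reporter, using vehicle and 0.1, 0.3, 1, 2, 3, 5, 10, 30 and 100 nM. Tenfold steps can skip most of the rise. Laboratories do not all see the same pattern, so verify it in your screening plates.

3. Fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), with c as the DHT concentration. Let n vary, because fixing it at one misrepresents a steep curve.

4. Pick a dose on the measured rise that clearly exceeds vehicle. Around 1 nM, the tandem reporter is much likelier to provide that window.

5. Include vehicle, screening-dose and 10 nM wells without compounds on every plate. These distinguish insufficient hormone from failed transfection.

6. Retest hits on PSA within its own responsive range, because effects may differ between promoters.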